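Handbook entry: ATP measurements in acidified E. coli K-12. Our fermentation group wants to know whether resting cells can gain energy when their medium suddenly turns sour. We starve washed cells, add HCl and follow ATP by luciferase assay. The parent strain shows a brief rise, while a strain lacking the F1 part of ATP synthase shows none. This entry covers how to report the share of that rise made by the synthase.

1. Add an FO deletion, and grow and starve all three strains alike. Cells lacking the proton channel may still gain ATP after acid, which the F1 strain could conceal.
2. Divide every starved batch among acid, mock and 5 mM glucose. This step matters most. Glucose yields ATP without the synthase, so it reveals whether a mutant has also lost substrate-level production. Sequencing and plate counts cannot show that.
3. Express ATP per biomass, because baselines may differ. For each pulse, calculate R as the change from time zero minus the mock's change.
4. Read the glucose results first. Do not subtract a mutant that falls well below the parent, since general metabolic failure could explain its flat acid trace and inflate the synthase's share.
5. For a mutant with a normal glucose response, calculate R(parent) − R(mutant) after acid. This provisionally estimates ATP requiring intact synthase. Report any remaining rise as unexplained.
6. If neither mutant passes, give no share, because you have no valid background.

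Evidence for these mutant effects is narrow, and E. coli may differ. Let your own glucose tubes decide.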